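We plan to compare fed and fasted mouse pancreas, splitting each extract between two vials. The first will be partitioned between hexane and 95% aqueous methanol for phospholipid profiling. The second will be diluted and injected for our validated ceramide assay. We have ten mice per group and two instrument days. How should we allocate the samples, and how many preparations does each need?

Seeing ceramides and a defatting step in one plan makes me check where each fraction ends up. A cleanup undercounts whatever it partly sends to waste, and extra replicates only repeat the shortfall. With two volumes of hexane, methanol containing 5% water gives less than half the ceramide signal of anhydrous methanol.

For that to affect you, the measured ceramides would have to pass through the partition. Yours come from the second vial, from which no layer is removed. The first vial supplies only phospholipids, which favour methanol.

Schedule it normally, with one extraction per mouse and one preparation per assay. Run five fed and five fasted animals each day in random order, intersperse your usual pooled controls, and treat the mouse as the replicate. Both preparations can stay as written.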